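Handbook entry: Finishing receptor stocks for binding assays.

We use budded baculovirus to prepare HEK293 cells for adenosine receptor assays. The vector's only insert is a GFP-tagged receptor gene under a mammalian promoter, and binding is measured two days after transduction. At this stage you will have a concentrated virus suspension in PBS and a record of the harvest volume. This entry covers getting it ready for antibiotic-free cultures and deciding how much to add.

A reporter titre measures gene delivery, which largely survives filtration of concentrated baculovirus. Delivery of free protein inside the envelope can fall severely, so stocks made for that purpose are filtered only while dilute. Our receptor is made by the recipient cells from delivered DNA, so the ordinary finish applies.

1. Pass the concentrate through a sterile 0.45 µm PVDF filter to reduce debris and contamination. Expect little loss of titre.
2. Aliquot aseptically and culture a sample, because filtration does not guarantee sterility. Replace any contaminated batch.
3. Add serial dilutions to HEK293T cells, spin at 600 × g for 30 minutes and count GFP-positive cells by flow cytometry at 24 hours. This allows time for expression.
4. Calculate transducing units per mL as 0.1 × cell number ÷ mL of stock giving 10% positive cells. Dose from this figure, since it measures the activity the assay needs.
5. Refrigerate at 4 °C for use within two weeks. For longer storage, use −80 °C with 5% glycerol to limit freezing damage.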